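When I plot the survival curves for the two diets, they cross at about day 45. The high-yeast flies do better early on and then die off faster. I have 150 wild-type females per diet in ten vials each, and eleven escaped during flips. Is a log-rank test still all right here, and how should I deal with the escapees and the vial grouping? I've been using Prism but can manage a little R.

I wouldn't rely on log-rank here. Early and late differences cancel, so it can miss a real diet effect, and it treats flies sharing a vial as independent. I'd compare vial-level summaries, which you can mostly do in Prism.

1. Censor the escapees. Enter each at the day it escaped with code 0, and deaths with code 1, so they contribute for as long as you observed them. Eleven of 300 is no concern, but report the number per diet.

2. Calculate mean lifespan for each vial as the area under its Kaplan-Meier curve. This is the restricted mean survival time, and it handles censoring properly. In R's survival package, use summary(survfit(Surv(day, dead) ~ vial, data = d), rmean = tau)$table, with unique vial IDs and tau set to one common cutoff, such as the last day of follow-up.

3. Compare the ten values per diet with Welch's t-test, reporting the difference in days and its 95% confidence interval. This takes care of the vial grouping. A difference near zero could simply mean the early gain offsets the late loss.

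4. Describe the crossing by comparing per-vial Kaplan-Meier survival at one early and one late age, say days 30 and 60, with a Holm correction. Label this exploratory, since you chose the ages after seeing the curves.

If you want hazard ratios, split follow-up into two periods with survSplit, then fit a separate diet effect for each in coxme, with (1 | vial) as a random effect. Avoid a single overall hazard ratio, which would average opposing effects. Day 45 isn't necessarily the right split, because death rates cross before survival curves do.

Before any of this, plot each vial's curve to check that the late drop isn't driven by one or two vials with sticky or contaminated food. For the paper, show the pooled curves with numbers at risk, and fix your comparison ages in advance for the repeat.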